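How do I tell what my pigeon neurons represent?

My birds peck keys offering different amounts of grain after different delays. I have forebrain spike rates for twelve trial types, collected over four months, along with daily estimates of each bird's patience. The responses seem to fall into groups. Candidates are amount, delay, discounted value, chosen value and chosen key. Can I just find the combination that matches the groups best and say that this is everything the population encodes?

Best answer: That combination may well be incomplete. Discounted value correlates with amount and delay, so their response groups lie close together. It also shifts with patience, which smears those groups when you pool days. A smaller set can then win although the omitted variables are real.

Pool only days with similar discounting. Centre and unit-normalise responses and candidates, mirroring responses if either sign is possible. Obtain partitions U by spherical k-means at various cluster counts, checking your apparent groups against category-free simulations. For each candidate subset, obtain V by assigning responses to the nearest signed variable. Then calculate adjusted mutual information:

AMI = (MI − E[MI]) / (max(H(U), H(V)) − E[MI]).

Here MI is mutual information, E[MI] is its chance expectation and H is entropy. Decide beforehand whether to exclude two-cluster solutions, which may only reflect mirroring.

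Report the winner at each subset size, and call the overall peak conservative. Get the count separately by regression, adding variables while each explains at least another 5% of responses. Simulating known variables under your conditions will show how much the peak misses.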